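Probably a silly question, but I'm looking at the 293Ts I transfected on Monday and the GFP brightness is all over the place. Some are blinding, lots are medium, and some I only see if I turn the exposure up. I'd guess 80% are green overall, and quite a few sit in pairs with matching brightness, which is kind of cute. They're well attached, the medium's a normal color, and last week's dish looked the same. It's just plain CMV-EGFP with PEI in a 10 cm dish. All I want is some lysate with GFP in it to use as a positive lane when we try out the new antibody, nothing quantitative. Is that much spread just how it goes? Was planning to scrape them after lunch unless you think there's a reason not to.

Yes, that's just how transient transfection goes, so scrape them after lunch. Cells take up very different amounts of plasmid, and the matching pairs are most likely sisters that divided after transfection. At 80% green, you'll have plenty of GFP.

Rinse gently with cold PBS, since 293Ts lift easily, and scrape into 0.5 to 1 mL of RIPA with protease inhibitors. Leave on ice for 20 minutes, spin at top speed for 10 minutes in the cold, and freeze the supernatant in aliquots.

Start with only 1 to 5 µg per lane, because a normal load can saturate the blot, and expect a band near 27 kDa. If you have untransfected 293Ts, lyse some too so you can spot nonspecific bands from the new antibody.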